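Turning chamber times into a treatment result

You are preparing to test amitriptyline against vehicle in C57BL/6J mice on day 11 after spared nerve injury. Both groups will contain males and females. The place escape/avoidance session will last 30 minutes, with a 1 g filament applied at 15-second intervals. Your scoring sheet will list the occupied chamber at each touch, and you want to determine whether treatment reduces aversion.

Watch for a weak or absent effect in the combined groups. With these settings, vehicle males gain roughly 15 percentage points of time in light, whereas females can show no detectable gain. Averaging them could obscure a working drug, and totals can hide the discrepancy.

To check, divide the sheet into six five-minute periods. Plot percent in light for every vehicle mouse, separately by sex, and note the initial levels. Subtract period one from period six, then calculate the mean and confidence interval for each sex. An interval entirely above zero confirms a rise.

This check does not identify the cause. Exploration or habituation might shape either curve, so compare against unstimulated injured mice before stating that a sex does or does not avoid the filament.

Keep the sexes separate unless both show avoidance against controls, with similar starts, gains and drug responses. Where the rise is confirmed, report the difference between amitriptyline and vehicle gains with its confidence interval. Where it is not, show the curves and record the treatment effect as inconclusive.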